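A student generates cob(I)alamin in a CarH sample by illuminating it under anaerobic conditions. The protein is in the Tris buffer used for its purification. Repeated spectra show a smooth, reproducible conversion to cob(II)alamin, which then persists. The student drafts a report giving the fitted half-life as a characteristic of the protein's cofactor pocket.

**Question 1. Does the reproducibility justify the student's conclusion?**

It does not, because every repeat contains the same buffer. CarH loses Co(I) faster in Tris than in phosphate, so this number understates how long the pocket can preserve it.

**Question 2. Should the student blame a leaking seal instead?**

A substantial leak is unlikely, since air would produce Co(III) and would not let Co(II) persist. Trace oxygen cannot be excluded, but buffers should be compared before it is blamed.

**Question 3. What should the student do next?**

The student should fully exchange some protein into 50 mM sodium phosphate with 100 mM NaCl at pH 7.5. Both buffers should then be tested at equal pH, ionic strength and temperature, with identical degassing and illumination. Fitting an exponential 388 nm decay to A(t) = A∞ + ΔA·exp(−kt) gives each half-life as ln(2)/k. Adding Tris back tests its involvement, although the mechanism is unsettled. The report should give the conditions beside each value and present the phosphate result as a lower bound.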